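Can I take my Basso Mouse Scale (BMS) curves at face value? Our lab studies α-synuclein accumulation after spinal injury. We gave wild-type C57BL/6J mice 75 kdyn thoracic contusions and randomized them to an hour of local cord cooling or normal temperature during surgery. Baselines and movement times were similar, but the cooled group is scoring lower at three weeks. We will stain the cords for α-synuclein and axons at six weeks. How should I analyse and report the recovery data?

Yes, use the ordinary analysis. BMS can mislead about tissue protection when one group has altered dopamine signalling, as constitutive α-synuclein knockouts do. Those animals may have surviving circuits that lack drive, which is why they merit scoring before and after a D1/D5 agonist. Your mice are all wild type, and α-synuclein is only something you stain for. Neither arm carries that inherited weakness, so you have no reason to add a drug challenge.

1. Check the impactor's force and displacement records for comparable injuries. Apply only the exclusion rules you set beforehand, without looking at treatment assignments.
2. Continue weekly scoring to the planned endpoint. Use the same two blinded raters, a four-minute open-field session and a consistent time of day.
3. Average the left and right hindlimb scores, giving one value per mouse per session. Plot individual trajectories along with group summaries.
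4. Fit a repeated-measures model with treatment, day and their interaction, treating the mouse as the experimental unit. Include sex if you used both. BMS is ordinal, so consider an ordinal mixed model if scores bunch at a few values.
5. Report the group difference and its confidence interval at your prespecified endpoint. Give the proportion achieving plantar stepping, a score of at least 4, and account for any animals lost.
6. Complete the histology blind to treatment. Measure spared white matter and count axons and neurons at matched distances from the epicentre. Treat α-synuclein staining as a separate outcome.

If the gap persists and the interval supports it, report that this cooling protocol worsened locomotor recovery. The sections will tell you whether greater tissue loss accompanied it. If the interval is wide and includes zero, report the estimate as uncertain.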